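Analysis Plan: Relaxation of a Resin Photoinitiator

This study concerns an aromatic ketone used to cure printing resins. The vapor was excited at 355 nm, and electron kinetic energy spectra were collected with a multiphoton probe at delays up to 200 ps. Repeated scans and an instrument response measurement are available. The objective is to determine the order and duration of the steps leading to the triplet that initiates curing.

These signals arise mainly when the probe removes an excited electron, leaving the existing hole unchanged. Deep-hole intermediates may consequently need more energy than the probe supplies and persist undetected. Before fitting, we will identify every state's corresponding cation, prioritizing triplets without low-lying singlet equivalents. We will calculate eKE ≈ E(probe) − [E(cation) − E(state)] at that state's geometry. Because negative or marginal values only suggest invisibility, they will trigger extreme-ultraviolet measurements or transient absorption with 355 nm excitation. Absence alone will never establish rapid decay, and solution constants will be reported separately.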